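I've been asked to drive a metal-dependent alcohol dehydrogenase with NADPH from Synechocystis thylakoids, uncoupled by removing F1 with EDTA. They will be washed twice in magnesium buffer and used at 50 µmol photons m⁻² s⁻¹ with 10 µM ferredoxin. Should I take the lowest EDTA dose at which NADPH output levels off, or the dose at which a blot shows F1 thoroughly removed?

The obvious fear is that EDTA will rob the enzyme of its metal, but the two washes deal with that. I'm more interested in judging an extraction by the activity of what remains. If the treatment also carries off a useful, weakly anchored part, activity reports benefit and damage together. Yeast workers can likewise miss RNA–DNA hybrids at newly activated genes, probably because these don't withstand DNA extraction and digestion.

For me the casualty is the phycobilisome antenna, which EDTA releases along with F1. With so few photons available, declining light capture cancels improving uncoupling, and the gain sticks near 35% from 2.5 mM to 10 mM. That curve can't tell me which dose is enough.

So I'll go by the blot, starting at 10 mM, and then replace the antennae. That means purified phycobilisomes with about 18 µg phycocyanin and 9 µg allophycocyanin per 5 µg chlorophyll, 20 minutes in the dark, and a spin to remove the excess. Output should roughly double, which I'll check against reconstituted, unstripped membranes uncoupled with 5 µM FCCP.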